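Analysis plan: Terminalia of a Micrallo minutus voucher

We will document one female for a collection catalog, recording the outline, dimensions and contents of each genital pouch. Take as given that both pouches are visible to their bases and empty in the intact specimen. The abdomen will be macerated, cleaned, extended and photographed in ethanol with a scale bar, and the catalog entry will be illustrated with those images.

A photograph of extended terminalia shows only the material that stayed in place through preparation. In M. minutus this matters when a pouch begins packed with loose setae, because most of them are lost on extension. Such a female calls for pictures in the retracted state and an attempt to collect what escapes.

Both pouches of this voucher are empty before any work begins. Neither extension, handling nor moving fluid can reduce their contents, so the final images cannot understate them. Staged photographs and collecting vials would add nothing to the entry.

We will therefore measure the length and width of each pouch from the extended views, with both sides held in the same orientation, and compare their outlines. Structure and contents will occupy separate fields in the catalog. The contents field will state that both pouches were empty in the intact specimen, without drawing a conclusion about whether she had mated.

Preparation will follow the usual order of maceration, cleaning, extension and photography.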